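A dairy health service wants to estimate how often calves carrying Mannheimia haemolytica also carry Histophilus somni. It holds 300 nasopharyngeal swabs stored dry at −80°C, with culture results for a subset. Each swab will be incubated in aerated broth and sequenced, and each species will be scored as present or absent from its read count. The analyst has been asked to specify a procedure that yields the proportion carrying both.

Begin with how a read count arises. Let Nᵢ(t) be the genome copies of species i at time t, Gᵢ its genome size, and D(t) all DNA in the sample, in bases, including the host's. Sequencing B bases gives approximately

assigned bases = B × Nᵢ(t) × Gᵢ / D(t).

Dividing by genome size gives

coverage = B × Nᵢ(t) / D(t).

At fixed sequencing effort, detection therefore depends on Nᵢ/D, which species-specific qPCR tracks when DNA input is equal.

Total 16S instead sums over all bacteria. A species contributing one part in a thousand can triple while adding just 0.2% to that sum. A flat total thus cannot show that the target has finished growing. Nor can pure-culture requirements establish that Nᵢ stays constant, since H. somni can multiply from swabs without added CO₂ or supplements.

Expect M. haemolytica to level off around 8 hours and the total around 10, with H. somni peaking near 14. An early harvest can therefore score double carriers as carrying M. haemolytica alone.

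Finally, Nᵢ can rise only where the species is present. If most swabs lack it, the pooled median follows background, so the curves must come from known positives. The procedure follows.

1. Incubate culture-positive and culture-negative swabs singly in 14 mL of brain heart infusion with 1% glucose, vigorously stirred at 35°C under air-permeable seals.
2. Pellet 1 mL at time zero and two-hourly from 8 to at least 16 hours.
3. Measure both species and 16S by qPCR at equal DNA input, plotting by species and culture status.
4. Adopt the time when both targets are jointly highest in positives. The expected timings are weakly established, so these curves take precedence.
5. Choose species-specific read cutoffs that separate positives from negatives, and validate them on other cultured swabs.
6. Process the collection, then divide the number positive for both by the number positive for M. haemolytica.

This estimates co-carriage. It cannot recover original abundance, because each species has multiplied by a different factor.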